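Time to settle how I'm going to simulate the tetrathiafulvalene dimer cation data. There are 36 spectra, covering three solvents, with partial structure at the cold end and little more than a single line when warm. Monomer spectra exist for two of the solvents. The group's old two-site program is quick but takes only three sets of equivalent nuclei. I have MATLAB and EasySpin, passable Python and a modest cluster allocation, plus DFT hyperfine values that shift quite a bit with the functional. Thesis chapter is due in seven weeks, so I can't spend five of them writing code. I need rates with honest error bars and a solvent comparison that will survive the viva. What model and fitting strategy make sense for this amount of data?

I'd use a two-site jump model, fitted globally for each solvent, and try the old program first. Three sets of nuclei may well suffice for TTF, provided that means three per site. I'll keep the largest proton couplings and combine the small ones into one effective set with the same second moment, since they must exchange too.

The monomer spectra should fix the couplings and residual widths, with DFT used only for assignments and ratios. I'll refit those widths at each temperature with the same nuclei and negligible exchange, because the apparent widths would count unresolved protons twice. If hidden couplings dominate the rate error, monomer ENDOR can pin them down. The third monomer is worth a day to record. Otherwise I'll borrow couplings and propagate the spread between the other two solvents.

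In week one I'll wrap the program in a Python least-squares fit. If it can't be scripted or misses the cold structure, I'll move to MATLAB, checking EasySpin's available exchange routines before writing anything. The cluster is only needed for resampling.

Weeks two and three go on individual fits to check Arrhenius behaviour, then global fits for the barrier and the rate at a central temperature. Warm spectra with flat misfit profiles give only lower limits.

Week four is for errors: resampling whole spectra and refitting across plausible couplings, widths and temperature offsets. I'll compare solvents at one temperature against the Pekar factor, claiming only differences that survive those variations, since three solvents can't separate polarity from dynamics. That leaves three weeks to write.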